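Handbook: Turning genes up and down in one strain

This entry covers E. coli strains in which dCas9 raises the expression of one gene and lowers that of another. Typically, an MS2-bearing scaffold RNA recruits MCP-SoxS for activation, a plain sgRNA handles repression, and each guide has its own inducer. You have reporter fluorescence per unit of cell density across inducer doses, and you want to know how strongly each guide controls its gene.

These readings arise from two guides drawing on one dCas9 pool. Plain sgRNA appears to capture dCas9 better, so it can remove much of the activation even without a target. Taken at face value, the data may understate your activator.

1. Build both guides on the same scaffold, such as b2 with one 3′ MS2 hairpin. This matters most, because it should even out their access to dCas9.
2. Aim the activator about 81 bases upstream of the transcription start and the repressor downstream of its promoter. There it still represses, despite recruiting SoxS.
3. Supply enough MCP-SoxS for both guides, watching the background, which may rise too.
4. Keep guide expression moderate and leak low, since matched guides can still saturate dCas9.
5. Read reporters with neither guide, each alone and both induced, to confirm both functions.
6. Repeat with a targetless repressing guide, because results differ between labs and the affinity gap is only inferred. If inducing it lowers activation, reduce repressing guide expression while confirming adequate knockdown.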